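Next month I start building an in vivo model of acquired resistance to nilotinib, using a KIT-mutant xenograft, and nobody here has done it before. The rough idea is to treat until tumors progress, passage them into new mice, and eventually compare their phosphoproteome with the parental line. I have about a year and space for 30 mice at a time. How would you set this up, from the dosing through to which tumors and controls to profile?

I'd select several independent lineages under continuous dosing, with vehicle tumors passaged alongside to control for adaptation to the mouse.

1. Confirm that your line is nilotinib sensitive, since this depends on the KIT mutation, and bank parental material.
2. Implant about 20 mice, assigning 14 to drug and six to vehicle at 150 to 200 cubic millimeters. Use spare capacity to pilot 50 to 75 mg/kg daily by gavage, checking weight and tumor phospho-KIT.
3. Define progression beforehand, for example doubling from nadir after a response. Allow two to four months or longer.
4. Passage four or five progressing tumors into three mice each, restarting drug once engrafted. Repeat once or twice, freezing viable fragments every time.
5. Confirm resistance against passaged controls and sequence KIT, since secondary mutations may explain it. Check plasma drug levels to exclude underexposure.
6. By month nine, profile resistant and passage-matched control tumors, both on and off drug, plus original parental tumors. Treat controls for about three days and withdraw drug for at least a week. Aim for four or five per group, counting lineages as replicates.

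Target phosphorylation can stay low for one to three weeks after prolonged dasatinib. Nilotinib may differ, so check phospho-KIT against a drug-free passage of the resistant line before treating a week off as baseline.

Harvest at similar sizes, two hours after dosing, and freeze immediately. Include phosphotyrosine enrichment, which needs several milligrams of protein in total, though this can be pooled across isobarically labeled samples.

If nothing progresses by month four, try stopping and retreating, with resistant cultures started now as a backup.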